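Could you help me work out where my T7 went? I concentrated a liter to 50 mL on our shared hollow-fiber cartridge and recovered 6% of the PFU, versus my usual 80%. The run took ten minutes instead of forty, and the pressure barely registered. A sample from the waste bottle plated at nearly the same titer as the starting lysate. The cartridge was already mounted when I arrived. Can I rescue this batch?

Your T7 is almost certainly in the waste bottle, and you can probably rescue most of it, provided the bottle held no bleach or cleaning solution. Its titer is encouraging on that score. Label it and get it into the cold room before someone empties it, and keep your 50 mL too.

Most likely, someone left a microfiltration cartridge mounted, such as a 0.2 or 0.45 µm, which a 60 nm phage passes freely. That explains the fast run and low pressure, and keeping 5% of the volume with 6% of the PFU means essentially nothing was retained. The other candidate is broken fibers or a failed internal seal. Read the label first, since a rating in microns settles it. If it is your usual cartridge, wet it fully, drain the lumens, close the retentate outlet and apply a few psi of air to the feed with the permeate open, following the maker's integrity test. Rapid pressure loss or steady bubbling from the permeate line means it needs replacing.

For the rescue, pool the waste and retentate, spin out any cloudiness, and pass it through a 0.22 or 0.45 µm PES filter. Concentrate on a clean, integrity-tested 100 kDa cartridge at your usual settings, collecting permeate in a clean vessel. T7 plaques show in about three hours at 37 °C, so you can confirm retention the same day. If no cartridge is available, dissolve NaCl to 0.5 to 1 M and PEG 8000 to 10%, chill overnight, spin at 10,000 g for 20 minutes, and resuspend in your usual buffer.

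A shared waste bottle may contain other people's phages, which filtering won't remove, so regrow from a clean stock if this batch is meant for seed stock or sequencing. Before future runs, check the label and time the water flow at a set pressure, which would catch either fault.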